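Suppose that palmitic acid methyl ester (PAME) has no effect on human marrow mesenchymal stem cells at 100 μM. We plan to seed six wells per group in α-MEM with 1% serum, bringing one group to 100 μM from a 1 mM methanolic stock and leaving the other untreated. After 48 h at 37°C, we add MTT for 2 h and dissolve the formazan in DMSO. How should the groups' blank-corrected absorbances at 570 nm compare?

Living, metabolically active cells reduce MTT to purple formazan, so absorbance at 570 nm reflects how many cells remain and how active they are. The assay responds to everything added to a well, including the solvent.

Reaching 100 μM from a 1 mM stock is a tenfold dilution, which leaves the treated wells with 10% methanol by volume, or roughly 2.5 M. Solvent is usually kept to about 0.1–0.5% in cell culture. At 10%, methanol disturbs membranes and metabolism, and cells in only 1% serum are poorly placed to withstand it. Some will evaporate at 37°C, but the cells still face a high concentration for hours. Adding that much stock also dilutes the medium by a tenth, which is minor by comparison. The untreated wells receive no methanol, and subtracting a blank cannot correct for damage to cells.

The treated group should therefore read clearly lower than the untreated group, even though PAME itself does nothing. The size of the drop depends on the cells and on evaporation, but it could easily be mistaken for growth inhibition by PAME.

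To test the ester, prepare a much stronger stock, such as 50 mM to give 0.2% methanol, check that it stays dispersed in the medium, and add the same amount of methanol to the control wells. With that design, an inactive PAME should give matching absorbances within well-to-well scatter.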